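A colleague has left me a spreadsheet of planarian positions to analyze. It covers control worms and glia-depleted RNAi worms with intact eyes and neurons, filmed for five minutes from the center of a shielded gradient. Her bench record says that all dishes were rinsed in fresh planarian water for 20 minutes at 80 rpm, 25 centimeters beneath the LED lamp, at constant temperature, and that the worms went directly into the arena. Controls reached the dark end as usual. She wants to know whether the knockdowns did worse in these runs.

With glial knockdowns, I would normally worry about a falsely reassuring result. Animals tested after a quiet spell can navigate almost as well as controls, and their difficulty may emerge only after prolonged light and agitation. These worms, however, were not rested. Their rinse supplied 20 minutes of shaking under direct light, with no pause before filming, and the controls tolerated it. I have no reason to request a harsher assay, so the ordinary group comparison can go ahead.

I will first match each row to its worm, group and batch, and check that larger scores always mean darker positions. I want one reading per animal per minute. If any record ends early, I will return to the video, because a worm that never arrived must still count.

Next I will plot both time courses. That will help me see whether any lag closes by the fifth minute or persists to the end.

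To assess dark preference, I will run one-sample t-tests against the arena midpoint for each group at minutes one through five and apply a Bonferroni correction. The starting reading says nothing about preference, so I will exclude it.

Her actual question needs a direct test. I will fit position against group, time and their interaction, accounting for batch and repeated observations of each worm, and report the knockdown-minus-control difference with its confidence interval. A negative difference means the knockdowns stayed nearer the light. If I find one, I will inspect speed and heading to see whether they moved poorly or steered poorly.

Last, I will check the staining that confirms depletion in this cohort. My summary will describe the rinse and state that the result applies to worms handled that way. It will attribute any difference to the knockdown, since RNAi may affect tissues besides glia.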